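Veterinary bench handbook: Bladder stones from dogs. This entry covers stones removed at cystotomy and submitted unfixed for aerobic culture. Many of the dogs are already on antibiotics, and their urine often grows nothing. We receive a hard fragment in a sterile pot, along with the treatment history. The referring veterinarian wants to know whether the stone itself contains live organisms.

1. Weigh the fragment into a reinforced tube with metal beads and 1 mL of sterile buffer.
2. Beat once for 15 seconds at about 8,000 rpm, adjusting to the shortest run that gives slurry. Quick hand grinding can leave scarce survivors trapped, and brief beating appears to free more than it kills.
3. Plate 10 µL alongside a processing blank, and identify any growth. One colony represents 100 colony-forming units per mL, so small losses can erase a positive.

Support comes from limited work on human stones, so verify the benefit using mass-matched fragments.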